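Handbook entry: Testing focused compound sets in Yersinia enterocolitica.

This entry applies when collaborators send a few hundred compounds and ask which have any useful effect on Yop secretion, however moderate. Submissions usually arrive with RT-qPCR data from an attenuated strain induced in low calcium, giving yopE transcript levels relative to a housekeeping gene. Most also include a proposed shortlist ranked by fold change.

1. Request the entire set. Transcripts fall through feedback that apparently requires about 70% secretion inhibition. Compounds achieving 30–50% may leave Ct values unchanged, so extending the shortlist is unlikely to recover them.

2. Titrate strong and partial reference inhibitors, comparing each readout with gels. The threshold is thinly supported, and qPCR is an acceptable filter if it follows partial inhibition in your strain.

3. Otherwise, assay every compound for YopM–β-lactamase export, which needs no feedback to register. After two hours at 37 °C in low calcium with about 50 µM compound, centrifuge. Combine 10 µl each of supernatant and 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes.

4. Compute 1 − (sample − null)/(vehicle − null), using a secretion-null control and correcting for density so that poor growth does not score. Base the cutoff on replicate scatter, aiming to detect 30%.

5. Eliminate toxic compounds and β-lactamase inhibitors, which mimic hits. Confirm native effectors and translocators on gels, then test translocation, because assays can disagree.

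6. Consult transcript data only to classify hits, since normal expression is compatible with real inhibition.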